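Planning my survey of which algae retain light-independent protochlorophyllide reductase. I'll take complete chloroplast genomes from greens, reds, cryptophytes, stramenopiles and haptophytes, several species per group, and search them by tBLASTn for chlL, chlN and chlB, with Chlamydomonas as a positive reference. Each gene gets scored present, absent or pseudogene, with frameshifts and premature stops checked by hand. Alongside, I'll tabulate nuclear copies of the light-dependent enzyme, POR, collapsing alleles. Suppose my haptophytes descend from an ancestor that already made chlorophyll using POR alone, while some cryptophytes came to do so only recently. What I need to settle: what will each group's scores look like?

The obvious expectation is that the age of the loss sets the score. Haptophytes should lack chlL, chlN and chlB entirely, because unused sequence has had time to decay and be deleted. Cryptophytes that switched recently should often retain recognizable remnants with frameshifts, premature stops or truncations.

Could an absence instead mean that the genes moved to the nucleus? For the enzyme to survive, all three missing genes would have to transfer, become expressed and acquire plastid targeting, across four membranes in these two groups. Algae known to have this enzyme encode it in the plastid, and POR already performs the same reduction, making outright loss easy. Besides, lineages making chlorophyll with POR alone, as I am supposing, have no working relocated enzyme to miss.

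So the straightforward reading holds. Most greens, including Chlamydomonas, should score present for all three, with some lineages absent. Reds and stramenopiles should be mixed, with the genes generally kept or lost as a set and diatoms typically lacking them. Nuclear POR should occur in every group. Extra copies are plausible in haptophytes after long reliance on it, although loss does not require duplication. Haptophytes should score uniformly absent for the three plastid genes, while cryptophytes should be a patchwork, with intact genes in species retaining the enzyme, pseudogenes in recent converts and some absences where deletion has finished.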